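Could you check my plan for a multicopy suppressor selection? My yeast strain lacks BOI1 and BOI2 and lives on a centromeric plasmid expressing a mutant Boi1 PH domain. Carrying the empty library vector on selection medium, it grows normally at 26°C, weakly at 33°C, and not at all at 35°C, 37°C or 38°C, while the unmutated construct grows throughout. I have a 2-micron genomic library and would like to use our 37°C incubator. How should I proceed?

Go ahead at 37°C. That temperature causes trouble when a mutant recovers there, as several full-length boi1 mutants do despite failing at 35°C, possibly because heat raises the membrane lipid PI(4,5)P2. Your strain shows no such recovery. You have tested the very construct, vector and medium you will use, and growth stays absent on both sides of 37°C while the parent grows.

Transform with enough library DNA to cover the genome several times, and treat an empty-vector transformation identically. Put a small measured portion at 26°C to count transformants. Let the rest recover at 26°C, then move those plates to 37°C.

Pick colonies that appear while the control remains bare. Recover their library plasmids, transform each into fresh mutant cells, and confirm rescue by serial dilution beside the empty vector. Sequence the insert ends, expecting some clones to contain BOI1 or BOI2, and subclone the others to find the responsible gene. Your existing temperature profile is sufficient for as long as you keep this construct.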